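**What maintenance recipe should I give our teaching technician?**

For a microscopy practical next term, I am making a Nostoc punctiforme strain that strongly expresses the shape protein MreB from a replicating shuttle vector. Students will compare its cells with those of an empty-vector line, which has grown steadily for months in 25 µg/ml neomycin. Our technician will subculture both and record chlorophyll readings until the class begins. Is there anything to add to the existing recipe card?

Leave the neomycin amount blank until you have tested it. A strain making a potentially harmful protein from a plasmid may survive long term on only a tenth or so of the control's dose. The suspected reason is that more drug selects for more plasmid, and so for more protein.

Begin the stock near 1.7 µg/ml, a fifteenth of your usual amount. Also set up successive halvings from 25 to about 0.8, with untransformed Nostoc beside each.

Most importantly, ask the technician to take them all through several transfers, spinning down a sample each time. Pink or blue liquid above the pellet indicates lysis. One good chlorophyll reading could lead you to pick a dose about fourfold too high and lose the strain before class.

Write down a concentration that repeatedly gives intact, plasmid-bearing cells, use it for both lines, and check MreB by immunoblot. Should untransformed cells also grow there, rely on early passages and frequent plasmid checks. The evidence is thin and comes from a different species, so trust your flasks over my ratios.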